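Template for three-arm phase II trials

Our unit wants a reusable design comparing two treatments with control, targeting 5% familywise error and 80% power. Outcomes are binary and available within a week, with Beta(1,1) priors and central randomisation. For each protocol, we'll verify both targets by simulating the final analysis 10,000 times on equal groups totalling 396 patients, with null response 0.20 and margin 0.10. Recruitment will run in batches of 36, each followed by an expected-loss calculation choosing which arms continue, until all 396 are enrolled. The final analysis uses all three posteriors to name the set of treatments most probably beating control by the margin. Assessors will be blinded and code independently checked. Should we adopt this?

Simulating a final analysis on equal groups gives valid error rates when group sizes are fixed independently of the outcomes. Here, 396 patients in batches of 36 allow ten interim decisions about which arms continue. The simulation describes 132 patients per arm, whereas the real trial produces group sizes that depend on early results.

That difference can affect both targets. An effective treatment may be dropped after an unlucky start, when it has only about 12 patients and their responses are very noisy. Its estimate then has no chance to recover, which costs power. An ineffective treatment with a lucky start is preferentially retained, and if control can be dropped, a spuriously low control rate could be frozen into both comparisons. Conversely, dropping arms removes some opportunities for false claims and gives the survivors more patients. The net effect cannot be determined without running the rule.

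It might be argued that Bayesian posteriors remain valid under adaptive allocation. They do, but familywise error and power are frequencies over repeated trials, and they depend on the whole procedure. The fixed total does not remove that dependence, and independent checking could confirm perfectly correct code for the wrong design.

Other concerns carry less weight. Outcomes arrive within a week, so decisions can use nearly complete data. Each uniform prior contributes about two patients' worth of information, which matters little in a well-filled arm. Ten thousand runs estimate a 5% error rate to within roughly 0.4 percentage points, which is adequate.

Adopt the template only after one change: make each simulation replay the entire trial, including every batch, expected-loss decision and final selection, and calibrate it with neither, one or both treatments effective, including responses at the margin. The present check very likely misstates the design's performance, although the size and direction of the error are uncertain.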